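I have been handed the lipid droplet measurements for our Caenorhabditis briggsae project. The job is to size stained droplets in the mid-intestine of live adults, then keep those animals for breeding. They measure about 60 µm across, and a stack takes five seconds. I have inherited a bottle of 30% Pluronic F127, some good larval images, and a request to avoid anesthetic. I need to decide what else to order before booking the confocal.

I cannot take those larval images as evidence that adults will stay still. Adult C. elegans manage about 120 µm per five seconds in this gel, and I expect a similarly built relative to smear my droplets too.

My instinct is to protect the breeders with roomy 40 µm spacers, but that would probably leave 20–30 µm of motion. Getting to 1–2 µm takes real friction, with the worm squeezed to half its thickness or just under. Since 1 − 30/60 = 0.5, I will order uniform 30 µm polystyrene beads.

I will add them to the gel at 4°C, coat a coverslip, surround the worms' 10 µL buffer drop, and press to a single bead layer inside two minutes. Once it sets, I will image and rinse them free within ten minutes, which C. elegans handles well.

I am extrapolating across species, and reports are mixed even for C. elegans. My first session will therefore go to tracking droplets every five seconds, seeing whether they need registration, and setting up brood comparisons with unmounted animals.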